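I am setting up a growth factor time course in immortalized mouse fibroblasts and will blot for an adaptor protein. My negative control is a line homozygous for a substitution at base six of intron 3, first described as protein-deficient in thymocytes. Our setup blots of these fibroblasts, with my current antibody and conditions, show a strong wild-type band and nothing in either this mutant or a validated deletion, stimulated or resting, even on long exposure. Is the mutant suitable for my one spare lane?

Yes, use it and expect a blank. An allele that only weakens a splice donor can lack protein in one cell type and still make it in another, so the thymocyte description alone would not have been enough. However, you have already checked your own fibroblasts beside a validated deletion, with the same antibody, both at rest and after stimulation. That settles the question for this blot. Load the mutant at the same protein amount as the time points, include your usual loading control, and run the experiment as designed.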